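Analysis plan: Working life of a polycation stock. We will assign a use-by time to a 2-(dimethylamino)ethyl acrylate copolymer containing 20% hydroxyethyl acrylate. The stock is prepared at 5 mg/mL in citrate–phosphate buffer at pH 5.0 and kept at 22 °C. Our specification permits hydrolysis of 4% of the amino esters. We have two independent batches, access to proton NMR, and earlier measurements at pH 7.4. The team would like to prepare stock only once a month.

All rates will be measured at pH 5.0. Extrapolating from pH 7.4 by hydroxide concentration would assume a 250-fold slowdown, whereas roughly sixfold early and twentyfold later is realistic for these polymers. We will also avoid a single average rate, which would understate the rapid early loss.

We will determine the released fraction x in the first batch at dissolution, at 2, 4, 8 and 24 hours, and daily through day ten. We will check pH each time because the polymer itself buffers. Two joined lines fitted to −ln(1 − x) against time will give the initial rate k1, the later rate k2 and the breakpoint t1, expected near one day.

The budget will be B = −ln(0.96) + ln(1 − x0), where x0 is the starting hydrolysed fraction. Using upper confidence bounds for both rates, the use-by time will be B/k1 when B ≤ k1·t1, and t1 + (B − k1·t1)/k2 otherwise. The second batch will be aged to that time for confirmation.

Until then, a provisional k1 of 0.016 per day allows about two and a half days for intact material. Monthly preparation is unlikely to meet the specification.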